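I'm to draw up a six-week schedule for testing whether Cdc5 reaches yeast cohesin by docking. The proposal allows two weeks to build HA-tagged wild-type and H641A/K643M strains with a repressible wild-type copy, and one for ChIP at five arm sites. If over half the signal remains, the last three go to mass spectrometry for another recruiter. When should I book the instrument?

That booking hangs on a decision, and the decision hangs on a lightly altered protein being inactive. Things we call inactive are often just turned down, and favourable conditions can make the remnant large. I think of T7 promoters in bacteria, which keep expressing under saturating repressor, and leak more as polymerase becomes plentiful.

My supposed off state is loss of the two phosphate-gripping residues. The peptide-binding cleft is still there, and multiple sites on the partner might help it hold, although that's untested. What is known is that this allele retains about 50–70% of cohesin-site signal, despite recruitment being almost wholly docking-dependent. We would probably cross our threshold and spend three weeks chasing an unnecessary protein.

So I'll add the cleft allele W517F/V518A/L530A to the first round of construction. It nearly abolishes recruitment, but can't sustain growth, so the wild-type copy stays on until the G1 arrest. I'll repress for about 30 minutes, then release into G2/M arrest with repression maintained. Week three will include an untagged control and a blot for equal expression. I'll book the instrument only if substantial arm signal survives in the cleft mutant.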